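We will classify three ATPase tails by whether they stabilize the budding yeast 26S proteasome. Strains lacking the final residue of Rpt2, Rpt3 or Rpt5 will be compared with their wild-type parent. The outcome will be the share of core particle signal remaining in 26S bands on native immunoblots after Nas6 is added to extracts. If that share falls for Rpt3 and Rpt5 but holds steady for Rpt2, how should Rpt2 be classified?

The Rpt2 allele retains two of its three HbYX residues. Such a mutant can appear fully resistant even though complete removal of the motif allows dissociation, so this outcome will be recorded as unresolved. Clear Rpt3 and Rpt5 responses will stand without new alleles.

To resolve Rpt2, we will delete all three residues and assay that strain alongside the original mutant, wild type and the sensitive Rpt5 mutant at 0, 1 and 10 μM Nas6. For each extract, we will subtract the treated 26S share from the untreated share. A response will mean a reproducibly greater loss than in wild type. It need not match Rpt5, because the Rpt2 effect is smaller.

If both Rpt2 alleles respond, either will be used at the effective dose. If neither responds despite a working Rpt5 control, classification will await affinity or gating measurements. If the full deletion alone responds, we will base the analysis on that allele and classify the tail as stabilizing.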